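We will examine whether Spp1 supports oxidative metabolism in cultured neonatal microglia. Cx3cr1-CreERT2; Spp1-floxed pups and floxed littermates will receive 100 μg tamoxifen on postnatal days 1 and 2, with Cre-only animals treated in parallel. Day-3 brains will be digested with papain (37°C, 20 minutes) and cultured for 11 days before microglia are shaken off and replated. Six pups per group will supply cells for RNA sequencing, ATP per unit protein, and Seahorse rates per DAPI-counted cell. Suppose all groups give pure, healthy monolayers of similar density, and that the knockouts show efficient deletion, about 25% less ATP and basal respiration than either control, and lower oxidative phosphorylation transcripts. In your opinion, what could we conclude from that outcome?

The measured cells begin as microglia exposed to tamoxifen and active Cre in the neonatal brain. Cre activation at this age can cause DNA damage and an interferon response, which could plausibly shift metabolism by 25%. However, the treated Cre-only animals share that burden and the loss of one Cx3cr1 allele, and the knockouts fall below them too.

Papain digestion, culture and shaking then leave some cells behind, so the harvest could favour cells that escaped deletion or a metabolically unusual subset. Efficient deletion in the final cells excludes the first possibility. The second would require substantial genotype-dependent selection, for which equally pure, healthy monolayers give no hint. Meanwhile, secreted osteopontin enters the medium, where astrocytes and serum may supply more. That would tend to shrink a knockout effect, and could not create one.

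At the final step, ATP can be lost during lysis, and its protein denominator depends on cell size. Knockouts would need about a third more protein per cell to explain the ATP result alone. Respiration, however, is measured in intact cells and divided by nuclei, while the transcripts depend on neither denominator. A shared normalization artefact is therefore unlikely.

The outcome would support the conclusion that microglial Spp1 helps maintain oxidative metabolism in these neonatal cultures. It would not establish whether the effect is direct or reflects altered cell state or energy demand, or whether it holds in vivo. Maximal respiration and osteopontin add-back would help define the mechanism.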